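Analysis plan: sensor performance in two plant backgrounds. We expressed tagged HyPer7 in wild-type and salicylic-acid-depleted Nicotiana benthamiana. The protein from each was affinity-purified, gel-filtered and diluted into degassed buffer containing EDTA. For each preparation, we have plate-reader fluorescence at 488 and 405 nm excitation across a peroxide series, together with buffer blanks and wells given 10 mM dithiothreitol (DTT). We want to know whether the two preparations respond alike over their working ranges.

Each preparation will be scaled to its own DTT minimum and peroxide maximum.

That choice would need testing in living leaves. In tissue with altered redox balance, including salicylic-acid-depleted tissue, DTT can oxidise HyPer7, probably by provoking the cells to make peroxide. The minimum is then too high and oxidation is understated. Our measurements, however, are made on purified protein. The wells contain no cells to mount that response, whichever plant supplied the sensor, so the ordinary calibration applies.

We will subtract the buffer blank from each channel and calculate R = F488/F405. Rmin will be the settled ratio in the DTT wells, and Rmax will be the plateau of the peroxide series. Each well will be expressed as 100 × (R − Rmin)/(Rmax − Rmin).

We will compare the response curves at matched protein concentration and incubation time, treating independent purifications as replicates. We will also report Rmax/Rmin for each preparation, because scaling hides differences in dynamic range. The scaled values will be described as percentages of the sensor's response range.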